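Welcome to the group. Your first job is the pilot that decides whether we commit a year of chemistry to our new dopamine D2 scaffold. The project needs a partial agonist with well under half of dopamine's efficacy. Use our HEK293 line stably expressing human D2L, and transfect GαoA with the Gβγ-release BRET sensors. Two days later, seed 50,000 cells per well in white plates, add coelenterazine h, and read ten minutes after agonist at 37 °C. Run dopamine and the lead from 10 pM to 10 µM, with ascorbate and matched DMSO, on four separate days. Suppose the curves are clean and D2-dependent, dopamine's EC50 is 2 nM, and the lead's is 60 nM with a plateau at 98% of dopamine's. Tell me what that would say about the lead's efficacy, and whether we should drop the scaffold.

A plateau at 98% looks like full agonism, so I first want to know whether the comparison is fair. Oxidized dopamine would be a poor reference, but you have ascorbate, a short incubation and a 2 nM EC50. Matched DMSO and D2 dependence dispose of solvent and off-target effects. Slow binding could shift the lead's potency at ten minutes, but would hardly inflate its maximum, and 10 µM is well above its EC50. I believe the plateau.

What sets its height, though? A Go heterotrimer in these cells is probably surrounded by overexpressed receptors, each able to activate many G proteins in succession. It releases Gβγ just the same whether it meets one of a few strongly activated receptors or one of many weakly activated ones. Once the G protein or sensor pool is used up, further receptor activity adds no signal. Dopamine could reach that ceiling while occupying a small fraction of the receptors, and a weak agonist could reach it by occupying most of them. Whether weak D2 agonists actually do so in this assay varies between labs.

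Your numbers make that a live concern. D2 couples very efficiently to Go, and 2 nM is far below dopamine's typical low-affinity binding constant of hundreds of nanomolar to micromolar. That suggests substantial receptor reserve, although it doesn't measure it. For illustration, assume a simple operational model with a dopamine dissociation constant of 1 µM. Its transduction ratio would be about 500, and a compound with a tenth of its efficacy would reach 50/51 of the system maximum, or 98%. A true full agonist would look essentially the same. The lead's 60 nM EC50 can't separate them without its affinity, and four days of replication only reproduce the same ceiling.

I am therefore confident that the lead is an agonist, but these data leave open whether its efficacy is under half of dopamine's. Don't drop the scaffold, and hold the year's commitment for one more experiment. I would repeat both curves after graded irreversible receptor inactivation with phenoxybenzamine and washout, until dopamine's own maximum clearly falls, then fit them jointly to the operational model. We commit if the lead's relative efficacy comes out well below half.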